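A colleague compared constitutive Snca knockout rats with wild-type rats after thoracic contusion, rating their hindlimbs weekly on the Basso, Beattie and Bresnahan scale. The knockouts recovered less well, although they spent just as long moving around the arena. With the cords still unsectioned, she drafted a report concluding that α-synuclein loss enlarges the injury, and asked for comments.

The conclusion is premature. In mice, this knockout can cost about two Basso Mouse Scale points despite better axon sparing and normal activity, probably through weak dopamine drive. She should rate both genotypes blind, before and 15 minutes after the D1/D5 agonist SKF-81297, alongside vehicle groups, and compare the changes. The mouse evidence is limited and may not transfer, so she must pilot the dose in rats. Brief improvement in knockouts alone, with activity unchanged, would suggest underdriven surviving circuits. Any claim about damage must await axon and neuron counts.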